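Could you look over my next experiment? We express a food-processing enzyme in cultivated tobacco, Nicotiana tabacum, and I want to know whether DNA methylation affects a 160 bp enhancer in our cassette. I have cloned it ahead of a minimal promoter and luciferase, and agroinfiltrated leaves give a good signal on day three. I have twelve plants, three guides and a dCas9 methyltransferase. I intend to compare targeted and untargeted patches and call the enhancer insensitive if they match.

Add a demethylase before you use those plants. In N. benthamiana, an infiltrated reporter can act as if the host has already methylated it. A methyltransferase then has little to do, and a real dependence can disappear entirely. The evidence is thin, the host methylation is inferred, and your species may differ, so test both directions.

1. Obtain dCas9 fused to the human TET1 catalytic domain, its catalytically dead counterpart, and unfused dCas9. Keep your methyltransferase and add its dead version, since the enhancer may escape host methylation.

2. Make sure one guide targets the center and the others target the ends. Deliver them individually, because editing appears to have a short reach and a terminal guide may miss the relevant cytosines.

3. Pair every effector with each guide and with a scrambled guide. Keep patches that you will compare on one leaf, and repeat across plants.

4. Include a minimal-promoter-only reporter and a known methylation-independent element. Neither should respond.

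5. For each guide, calculate R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). Test log R against zero across plants. R below one indicates that methylation supports the enhancer, while R above one indicates repression. Reverse these readings for the methyltransferase. A similar shift with dead enzyme or unfused dCas9 points to binding.

6. Bisulfite sequence the reporter from scrambled and targeted patches. A high baseline favors the TET1 test, and a low baseline favors the methyltransferase test. Unchanged light is inconclusive unless methylation changed.

7. If the leaves look saturated, test added methylation in Saccharomyces cerevisiae, which has none of its own. Integrate the enhancer upstream of an aureobasidin A resistance gene and express dCas9-MQ1(Q147L). Compare growth on the drug with targeting and scrambled guides across at least eight colonies, and check that methylation inhibitors reverse any effect. Yeast lacks plant regulators, so a negative there cannot establish insensitivity in tobacco.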